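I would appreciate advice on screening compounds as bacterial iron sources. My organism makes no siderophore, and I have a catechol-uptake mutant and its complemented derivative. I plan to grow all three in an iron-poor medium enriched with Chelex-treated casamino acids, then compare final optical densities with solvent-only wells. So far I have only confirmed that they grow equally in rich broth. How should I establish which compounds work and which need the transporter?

Your solvent wells may already contain an iron carrier. Commercial casamino acids can bring in catechol-like material, and a metal-binding resin cannot be trusted to remove it. The parent may then grow unaided while the mutant fails, leaving little room for a useful compound to show a benefit.

Begin with washed parent and mutant cells and no test compounds. Grow them with and without the hydrolysate, each with and without about 20 µM FeCl₃. If the hydrolysate favors the parent and iron closes the gap, suspect a carrier and confirm with your complemented strain. The evidence comes from staphylococci, so other genera may behave differently.

Screen in unsupplemented medium if possible. If yield is poor even with iron, add the lowest adequate concentration of purified amino acids and recheck. Proceed once both strains grow poorly unaided, both grow with excess iron, and a known catechol rescues only the parent.

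For each strain, subtract the blank-corrected solvent OD from the blank-corrected compound OD. Credit the transporter when that gain shrinks in the mutant and returns with complementation.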